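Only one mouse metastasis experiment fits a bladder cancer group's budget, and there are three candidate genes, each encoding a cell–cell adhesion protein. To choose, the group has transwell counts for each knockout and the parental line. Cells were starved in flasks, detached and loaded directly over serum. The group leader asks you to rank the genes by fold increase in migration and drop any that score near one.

**1. Can these counts justify dropping a gene?**

No. Detachment broke the parental cells' junctions, and migration began before they could be rebuilt. Parental cells may therefore have crossed as freely as knockouts. That inflates the denominator of every fold change, so even a strong restraint can score near one.

**2. How should you obtain counts for the ranking?**

Seed washed cells at about 120,000 per cm², so that they touch. Starve them on the membrane for 12 hours, omitting serum, insulin and IGF1 above and below. Then shift the intact inserts into wells with 10% serum, fixing spares to assess earlier crossing. Allow about six hours for fast cells or 10–24 for slow ones, and divide each knockout count by the parental count from the same run.

**3. When does a low score become credible?**

It becomes credible once staining shows that viable parental cells had junctions at transfer. The approach rests on one protein in melanoma, so pilot density and timing in the bladder line with α-catenin staining before committing any animals.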